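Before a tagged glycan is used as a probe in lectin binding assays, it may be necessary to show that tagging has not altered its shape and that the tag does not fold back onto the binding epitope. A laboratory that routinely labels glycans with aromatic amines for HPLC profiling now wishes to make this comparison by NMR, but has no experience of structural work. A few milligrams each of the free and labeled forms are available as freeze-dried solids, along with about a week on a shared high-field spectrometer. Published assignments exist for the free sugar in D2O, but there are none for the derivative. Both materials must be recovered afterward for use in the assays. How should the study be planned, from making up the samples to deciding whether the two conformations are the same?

Compare the two forms under identical conditions in D2O, using chemical shifts to locate changes and NOEs to test whether they are conformational. Reductive amination opens the reducing residue, so expect differences there and in its neighbor, and judge the epitope separately.

- Desalt both samples, lyophilize twice from D2O, and dissolve at equal concentrations of 1 to 3 mM in 10 mM phosphate near the assay pH. Reference to a trace of acetone, which is removable, and omit azide.
- Spend the first day on 1D spectra and trial NOE experiments with the facility manager, at the published temperature. Check a fivefold dilution of the derivative, since moving aromatic signals indicate self-association.
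- Allow two days for COSY, TOCSY (80 ms) and edited HSQC on both forms, plus HMBC on the derivative. Transfer the published assignments to your free sugar, then work outward from each anomeric signal in the derivative.
- Use three days for NOESY at about 100, 200 and 400 ms. If NOEs are weak, as is common for three to six residues, use ROESY at 150 to 300 ms. Keep the last day for repeats.

Overlay the HSQC spectra, then compare NOEs across each linkage, normalized to a fixed distance within a residue. As working limits, epitope shifts within about 0.02 ppm for protons and 0.2 ppm for carbon, unchanged couplings, and distances within 10% support the same average conformation.

Fold-back would show as NOEs from aromatic protons to the epitope, usually with upfield sugar shifts. Missing NOEs alone are weak evidence, but together with unchanged shifts they argue against a substantial folded population. If the tag does contact the epitope, try a smaller label or a spacer.

Recover both samples by desalting and lyophilizing, and check them by HPLC. Finally, compete the probe against the free glycan in the lectin assay, because NMR of the glycan alone cannot reveal contacts between tag and protein.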